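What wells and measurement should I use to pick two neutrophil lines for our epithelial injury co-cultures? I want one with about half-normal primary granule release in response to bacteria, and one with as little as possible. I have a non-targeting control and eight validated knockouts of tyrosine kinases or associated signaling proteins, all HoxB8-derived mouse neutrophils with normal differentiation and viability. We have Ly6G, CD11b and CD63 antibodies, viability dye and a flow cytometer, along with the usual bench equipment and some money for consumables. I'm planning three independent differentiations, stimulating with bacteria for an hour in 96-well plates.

A primary granule in a neutrophil meeting bacteria has two main destinations. It can fuse with the plasma membrane and empty outward, or fuse with a phagosome, spilling contents outside only if that phagosome has not yet sealed. Your epithelium will experience what escapes. Surface CD63 is tempting because you own the antibody, but it follows the granule membrane, which can be internalized even after cargo has leaked out. Tyrosine kinase signaling also controls phagocytosis, so these knockouts could change the relationship between staining and release. Half-normal CD63 therefore need not mean half-normal secretion, and I would spend the consumables money on measuring cargo.

Once outside, elastase can bind surfaces or meet serum inhibitors, while myeloperoxidase activity is vulnerable to oxidative inactivation and interference from bacterial catalase. A mouse myeloperoxidase ELISA avoids depending on activity. Some protein may still stick to cells or bacteria, but the soluble fraction is a reasonable measure of what can reach neighboring epithelium.

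Normal differentiation makes gross immaturity unlikely, although it does not guarantee equal granule stores, so each line needs a total. Normal resting viability also does not exclude rupture during bacterial challenge, which would put myeloperoxidase in the supernatant without secretion.

For all nine lines in each differentiation, I would plate equal cell numbers in triplicate unstimulated, bacteria-stimulated and detergent-lysed wells. That takes 81 wells, leaving room for medium and bacteria-only blanks. Use the co-culture medium and a fixed bacterial dose and opsonization. After the hour, chill, spin gently and assay the supernatants and lysates. Calculate stimulated minus unstimulated release, divide by total, and normalize to that differentiation's non-targeting control.

As the one precaution, count the remaining cells with your viability dye, and exclude any line showing substantial excess death or loss after challenge. Then choose the line consistently nearest 50% and the one consistently lowest by supernatant myeloperoxidase, favoring candidates with near-normal totals so that the epithelium actually receives the intended difference in dose.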